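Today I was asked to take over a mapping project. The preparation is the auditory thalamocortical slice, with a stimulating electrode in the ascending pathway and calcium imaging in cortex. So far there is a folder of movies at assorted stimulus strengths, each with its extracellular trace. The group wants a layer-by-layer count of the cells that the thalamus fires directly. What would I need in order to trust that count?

I would need to know that cortex was not supplying the excitation itself. During an UP state, recurrent activity fires many cells, and calcium signals are too sluggish to tell me who drove whom. Could I just use the gentlest movies? Probably not, because the network often ignites before direct, short-latency firing appears. That claim has only modest backing, so I will look for pulse-locked spikes as I step up the current. If they are reliable well before bursting begins, ordinary ACSF may do.

Failing that, I need new recordings. For each slice I will find a setting where four pulses at 40 Hz give UP states trial after trial. Then I change the bath to 4 mM CaCl₂ and 4.2 mM MgCl₂, leaving out sulfate and phosphate. I want two things at that same setting: no UP states, and an early field potential as large as before, showing that the input is intact. Only then do I count, averaging at least nine trials in that bath. I may miss cells because divalents raise threshold, and I still need patching to call any response monosynaptic.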